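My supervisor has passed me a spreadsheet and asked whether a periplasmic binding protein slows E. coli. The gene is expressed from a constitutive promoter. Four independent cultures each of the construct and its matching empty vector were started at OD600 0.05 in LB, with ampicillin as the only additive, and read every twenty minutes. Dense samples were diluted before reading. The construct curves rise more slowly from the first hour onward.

Can I trust the empty vector as a baseline from the start of the culture? I would doubt it with a tet-inducible plasmid given anhydrotetracycline at inoculation. That combination can slow cells with no insert, even when plasmid-free cells are fine, and so disguise a protein's effect. There I would wait until OD600 0.5 to induce and check that the control was unaffected.

Here the promoter is constitutive and the medium contains only ampicillin. There is no inducer to cause that problem and no addition to postpone, so the ordinary growth-rate comparison is right.

I will plot ln(OD600) against time for each culture and fit the straight portion, using the same density range throughout. The slope is the growth rate, and ln(2) divided by the slope is the doubling time. I will compare the four construct rates with the four control rates and report the difference with a confidence interval. Provided the microscope shows no filaments distorting the readings, a clearly lower rate means that expressing this gene slows growth under these conditions.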